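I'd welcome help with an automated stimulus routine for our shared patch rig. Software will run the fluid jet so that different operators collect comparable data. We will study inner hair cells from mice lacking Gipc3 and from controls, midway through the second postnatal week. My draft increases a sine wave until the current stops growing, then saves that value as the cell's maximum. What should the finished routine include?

Add a second measurement and a limit on the drive. In these immature mutant cells, a sine wave gives an apparent maximum resembling the control value, yet the same wave evokes more after an excitatory step. Your draft would save only the smaller number. An unattended increase could also force the rows apart and cost you current.

Have the operator watch the bundle and lock the amplitude when the peaks flatten, or sooner if the rows are at risk. The software should then play a burst, a step toward the tallest row, and an exact copy of the burst. Letting the operator enlarge the step gradually until the second response levels off is worth a try.

Program interleaved pairs with no step to account for repetition, plus a small probe at the start and end to catch lasting change. Flag unflattened peaks as lower bounds and remove sweeps after any row separation.

Run this routine on both genotypes, and save both average currents along with the second divided by the first.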